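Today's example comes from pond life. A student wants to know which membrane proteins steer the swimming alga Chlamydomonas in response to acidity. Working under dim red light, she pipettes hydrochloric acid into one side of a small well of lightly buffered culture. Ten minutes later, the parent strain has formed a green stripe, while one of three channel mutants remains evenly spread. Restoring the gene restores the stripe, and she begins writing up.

Ask yourselves what happened to the rest of that well. A pipetted dose can exhaust a weak buffer and acidify everything. Her mutant might steer normally, yet swim poorly after ten minutes in acid. Restoring the gene would rescue either defect. Adding more buffer would not decide it either, since that removes the gradient along with the background change.

She should titrate her medium and read the pH at her mixed dose, which is stock concentration times added volume over total volume. Then she should make a tiny, sustained source that leaves bulk pH alone. A microinjection needle releasing 25–100 mM HCl at about 0.4 picoliters per minute into 270 µl is a starting point. She films five seconds before insertion and the first 30 afterward, counting swimmers near the tip relative to baseline. She compares single and combined mutants, since two channels may substitute for one another.

These settings come from bacteria, and even there the evidence is narrow. She must first establish how quickly her parent strain responds, and that flow alone moves nothing.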